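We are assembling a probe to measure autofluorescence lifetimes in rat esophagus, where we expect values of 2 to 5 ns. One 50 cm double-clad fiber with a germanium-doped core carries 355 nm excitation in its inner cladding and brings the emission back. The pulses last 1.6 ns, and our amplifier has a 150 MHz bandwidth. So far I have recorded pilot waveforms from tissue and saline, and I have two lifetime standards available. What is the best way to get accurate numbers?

The 50 cm length is what catches my eye. Your fiber will fluoresce at the same wavelengths as the esophagus, beyond the help of filters. When you excite through the cladding, that fluorescence comes chiefly from the entrance end as one early burst. Tissue light trails it by the round-trip time, about 10 ns per meter. You have only 5 ns, so the two will probably merge at your bandwidth, and analyzing the combined pulse will underestimate the lifetime. Extra fiber buys separation while adding little background.

1. Rebuild the probe with about 1.6 m of fiber, giving a delay near 16 ns. This change matters most. Avoid fluorescent adhesive or sheathing near the tip, because timing cannot distinguish their emission from tissue.
2. Align the beam into the inner cladding while sparing the core as much as possible. Set the gain so that the burst stays below saturation.
3. Record saline and tissue again. Both should show the burst, but only tissue should show a pulse about 16 ns afterward.
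4. Place the start of your analysis window in the trough ahead of that pulse, without clipping its leading edge. Allow five to seven lifetimes of decay, or 25 to 35 ns for your slowest signal, and subtract the constant baseline.
5. Make sure saline is level across the window. A lingering tail calls for more fiber or blank subtraction.
6. Measure one standard in every channel. Its windowed centroid minus its known lifetime gives t₀, the instrument delay including transit.
7. Obtain the intensity-weighted mean lifetime as τ = ΣtI(t)/ΣI(t) − t₀, summing the signal I(t) only within the window.
8. Measure the other standard as an unknown, then vary the tip-to-sample distance. The lifetime should be correct and hold steady as brightness changes.

Experience with this approach is limited to one setup, so see the trough on your own instrument before booking animals.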